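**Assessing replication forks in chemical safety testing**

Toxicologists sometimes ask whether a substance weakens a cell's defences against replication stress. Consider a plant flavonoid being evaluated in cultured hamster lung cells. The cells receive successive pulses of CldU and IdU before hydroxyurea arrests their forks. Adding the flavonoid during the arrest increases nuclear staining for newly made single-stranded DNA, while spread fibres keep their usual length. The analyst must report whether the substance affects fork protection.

Length alone cannot settle this, because one surviving labelled strand stains a whole tract even when its partner has been degraded. The analyst should permeabilise the cells and remove single-stranded DNA with 20 U/mL S1 nuclease for 30 minutes at 37°C before spreading. Treated and solvent-control cultures each need digested and mock-digested samples. Extra shortening seen only after digestion supports MRE11-dependent degradation if 50 µM mirin prevents both it and the nascent staining. That staining check matters because S1 also cleaves at gaps. The approach has been little tested, so each cell type needs its own replicates.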